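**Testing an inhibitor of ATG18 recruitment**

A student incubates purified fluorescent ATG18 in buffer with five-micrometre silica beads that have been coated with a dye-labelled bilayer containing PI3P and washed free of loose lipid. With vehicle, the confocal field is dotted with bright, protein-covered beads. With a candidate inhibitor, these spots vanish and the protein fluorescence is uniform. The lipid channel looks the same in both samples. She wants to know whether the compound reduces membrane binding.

In cells, vanishing spots are ambiguous. An autophagy protein can remain on many membranes too small and dim to distinguish from cytosol, so locating a block requires fractionation and a separate measurement of ATG8 lipidation. In this assay, however, the only membrane is on large beads whose positions are known from the lipid dye. There is no hidden membrane population for ATG18 to occupy. The images measure binding directly, and the usual analysis is appropriate.

Outline each bead in the lipid channel, so that beads lacking protein are included. At the bead's equator, measure mean ATG18 intensity around the rim and subtract the background from the surrounding solution. Keep protein concentration, incubation time and microscope settings constant, and avoid saturated pixels. Beads coated without PI3P provide a baseline for nonspecific binding.

Average the beads within each independent preparation, then divide the inhibitor value by its matched vehicle value. A reproducible decrease shows that the compound reduces ATG18 binding to these bilayers. The student can report that conclusion and proceed to a dose series.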